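Can something too faint to detect still spoil a count? Neuroscientists map connections with a tracer that should enter only chosen cells bearing a receptor. Other cells apparently make a trace of that receptor, too little for its tag to stain but enough to admit tracer, and get counted as connected. A sensitive process can turn almost nothing into a full signal.

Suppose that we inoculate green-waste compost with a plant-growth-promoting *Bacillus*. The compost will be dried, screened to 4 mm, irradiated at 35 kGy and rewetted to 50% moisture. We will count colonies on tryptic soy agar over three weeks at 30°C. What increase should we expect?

Here too, a background is presumed absent ahead of a step that would amplify any trace of it.

- The genetic off switch corresponds to irradiation.
- The undetected receptor corresponds to rare surviving microbes.
- Tracer entry and bright labelling correspond to regrowth.
- False connections correspond to colonies miscredited to *Bacillus*.

The size of the increase can't be predicted, but survivors would make the count overstate the inoculant. Because they reproduce, a clean initial test cannot exclude them.

High doses do not guarantee sterility. *Deinococcus* can survive more than this in dried soil, which is reason to check compost. Incubate matched uninoculated vessels for all three weeks, plate them at each sampling, and keep the plates at least a week. Identify colony types by strain-specific PCR, and report growth only for the fraction confirmed as your strain.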